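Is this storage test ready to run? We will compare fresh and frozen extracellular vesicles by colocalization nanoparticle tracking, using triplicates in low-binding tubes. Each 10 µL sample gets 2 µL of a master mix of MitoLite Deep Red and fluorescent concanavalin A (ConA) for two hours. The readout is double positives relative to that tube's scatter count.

Best answer: Most people would worry about general particle loss to tube walls, but your tubes and normalization address that. Look instead at the two labels arriving at once. Reagents that share a very small surface can get in each other's way even when they bind different things.

This particular combination can leave almost no MitoLite signal, perhaps because ConA blocks or quenches it. Fresh and frozen samples could then both read near zero, concealing any storage damage.

Drop the master mix and stain with MitoLite before ConA. Add 1 µL of MitoLite per sample and incubate at room temperature, protected from light. The best interval is unknown, so start with an hour. Follow with 1 µL of ConA, with no wash, and dilute to 1 mL in PBS at the two-hour mark. Before committing the series, check both channels' positive fractions against matched single stains from one preparation. If either drops by more than your replicates vary, try less ConA or a longer wait.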